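A yeast geneticist would naturally assume that a library deletion strain behaves like a new knockout of the same gene. Yet the library strain may survive overnight drug stress that kills the new one, probably because repeated growth has favoured compensating mutations. In general, a propagated population overrepresents whichever members escaped a handicap.

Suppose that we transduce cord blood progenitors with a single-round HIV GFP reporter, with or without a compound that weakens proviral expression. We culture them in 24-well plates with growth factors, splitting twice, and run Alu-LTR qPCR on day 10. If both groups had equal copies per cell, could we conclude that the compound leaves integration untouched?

These cells also multiply before anyone examines them, which gives the less encumbered ones time to gain ground.

| Yeast | Progenitors |
|---|---|
| Costly deletion | Possibly costly reporter expression |
| Repeated passage | Ten days of expansion |
| Compensated cells | Uninfected or silently infected cells |
| Fresh knockout | Early harvest |

No new mutation is needed here, since the favoured cells would be present from the outset. Controls could begin with more proviruses and decline to the treated level, hiding real inhibition. Equal counts would therefore not settle the question, even with an integration-specific assay.

In dividing primary T cells, reporter-expressing cells appear to be outgrown while silent proviruses persist, which can flatten or invert a silencing drug's integration curve. Progenitors may or may not do the same, so check. Measure Alu-LTR copies against a single-copy gene around day 3, then again in the same cultures around day 7 and at your endpoint. Judge integration from the early sample. If selection is at work, the controls should retain a smaller fraction of their early copies than the treated cells do.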